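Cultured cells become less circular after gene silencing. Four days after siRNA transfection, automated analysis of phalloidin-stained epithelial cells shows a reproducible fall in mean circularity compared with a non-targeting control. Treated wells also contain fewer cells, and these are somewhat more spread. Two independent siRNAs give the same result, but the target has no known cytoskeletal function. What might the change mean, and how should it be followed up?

The likeliest explanation is lower cell density. Epithelial cells with fewer neighbours spread and extend protrusions, which lowers circularity, so a gene affecting proliferation or survival could produce this without any cytoskeletal role.

The quickest test is to seed control and silenced cells at three or four densities, in twofold steps, and compare them at matched final confluence. Existing images may already answer it if you plot circularity against neighbour count. If both treatments fall on one curve, density is sufficient to explain the change.

If a difference remains, consider cell cycle arrest or senescence, which produces large, flat cells. An EdU pulse, nuclear size and p21 or senescence-associated beta-galactosidase will address that, while cleaved caspase-3 checks for death. Next comes altered adhesion or a partial mesenchymal transition, assessed with E-cadherin, vimentin and paxillin. Image at 24, 48, 72 and 96 hours, since a shape change that precedes the fall in number favours a more direct role.

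Inspect the segmentation masks too, because circularity is very sensitive to perimeter errors. Aspect ratio and solidity will separate elongation from ragged edges.

Two concordant siRNAs make an off-target effect less likely, but confirm knockdown and rescue with an siRNA-resistant construct before claiming a new function.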